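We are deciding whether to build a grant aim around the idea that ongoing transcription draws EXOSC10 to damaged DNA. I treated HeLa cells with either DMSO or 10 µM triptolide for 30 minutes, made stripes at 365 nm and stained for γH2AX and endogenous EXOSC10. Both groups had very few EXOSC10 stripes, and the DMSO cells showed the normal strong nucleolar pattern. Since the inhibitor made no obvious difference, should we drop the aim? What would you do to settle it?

Keep the aim open, because your control cannot yet reveal a decrease. In cells given only DMSO, EXOSC10 stays largely in nucleoli and genuine stripes are hard to see. You need a control in which the protein has been released while RNA polymerase II remains active.

1. Establish that condition in unirradiated cells. One hour of 40 nM actinomycin D preferentially inhibits polymerase I and should move EXOSC10 into the nucleoplasm. Confirm the shift by staining, check that ethynyl uridine still labels the nucleoplasm, and look for drug-induced γH2AX.
2. Incubate the experimental dishes with 10 µM BrdU overnight.
3. Make your reference group vehicle plus 40 nM actinomycin D, starting an hour before irradiation. A 2 mL dish takes 2 µL of 40 µM stock.
4. Give the test group the same pretreatment, adding 10 µM triptolide for the final 30 minutes. A further group can receive 8 µM actinomycin D for one hour. That is 200 times the release dose and also inhibits polymerase II, so reserve it for this test.
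5. Check that nucleolar release is equivalent in these groups. Offset their start times, and maintain the drugs through any medium change. Irradiate a drug-free dish as well, since the improvement in visibility has not been quantified.
6. Fix 30 minutes after irradiation and stain for both markers. In each of three experiments, score 20–30 cells per preparation for the percentage of γH2AX stripes that also show EXOSC10.

Clear stripes in the reference group that diminish with polymerase II inhibition would support the aim, and that is what I would expect. If the reference stays blank, the assay has still not answered your question.

In the proposal, acknowledge that redistribution may change stripe strength and timing. Plan any RPA, RAD51 or repair-efficiency measurements without the pretreatment.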